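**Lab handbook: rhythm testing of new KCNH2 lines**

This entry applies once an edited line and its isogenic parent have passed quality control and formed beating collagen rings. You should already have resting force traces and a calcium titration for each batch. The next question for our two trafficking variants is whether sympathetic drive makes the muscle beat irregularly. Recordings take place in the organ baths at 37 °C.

1. **Fuse day-40, variant-carrying sympathetic organoids to four-week rings for six weeks.** KCNH2 variants can make these neurons overactive, a defect that bath agonists bypass.
2. Build parental, variant and parental-muscle/variant-neuron sets, so that the neuronal share is identifiable. Cast half again as many as needed, because around a third may not respond.
3. Take baselines at the calcium level giving half-maximal contraction, to standardize conditions.
4. Add 100 nM atropine, because the organoids include cholinergic cells.
5. **Fire the neurons with 30 µM nicotine and score the first 30 seconds**, since the effect can pass quickly.
6. Compare interbeat-interval standard deviations with baseline and between sets. Read the traces, as simple speeding also raises this number.
7. Give 1 µM isoprenaline separately, only for comparison. It can make susceptible rings more regular.
8. Test 1 µM propranolol. It should reverse control acceleration, confirming coupling, but nerve-driven irregularity may persist.
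9. Expose neuron-free variant rings to nicotine to detect direct effects. Report nonresponders and assess each line afresh, because few variants have been characterized this way.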